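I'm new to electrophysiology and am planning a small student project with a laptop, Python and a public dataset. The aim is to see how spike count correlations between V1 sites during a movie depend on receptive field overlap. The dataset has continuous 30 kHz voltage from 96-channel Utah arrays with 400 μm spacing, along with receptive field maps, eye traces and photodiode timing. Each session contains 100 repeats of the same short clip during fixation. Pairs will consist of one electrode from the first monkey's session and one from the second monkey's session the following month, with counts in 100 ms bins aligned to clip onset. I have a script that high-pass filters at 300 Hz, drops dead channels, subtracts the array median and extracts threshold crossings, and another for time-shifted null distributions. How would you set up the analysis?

Because each pair spans two monkeys recorded a month apart, its electrodes share the movie but no moment-to-moment neural activity. You can therefore measure signal correlation, meaning how similarly two sites follow the clip. Noise correlation, the shared trial-to-trial fluctuation that "spike count correlation" often means, should be about zero whatever the overlap. Your pairing does remove some common worries, since electrical crosstalk, a shared reference and detecting one neuron twice cannot link separate animals.

The main risk is misreading the null. Shifting one record within the clip breaks its alignment to the movie, so beating that null shows only that both sites follow the stimulus. Even sites with separate receptive fields may do so through scene cuts or brightness changes. Shifting by whole repeats preserves the alignment and should leave the correlation essentially unchanged. Neither comparison tests whether overlap matters.

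The sessions also differ in timing, gaze and recording quality. Photodiode alignment and 100 ms bins should make latency differences minor, and the eye traces let you reject fixation breaks. Noisy electrodes weaken single-trial correlations, but averaging 100 repeats should greatly reduce that effect. I cannot tell whether the two arrays cover the same part of the visual field, which the project requires.

Start by plotting both sets of receptive fields in degrees from fixation. If they barely overlap, use the distance between their centers as your predictor. Run your preprocessing, bin the counts, omit the initial onset transient and average across repeats. Correlate these mean time courses for every cross-monkey pair and plot the result against overlap. Estimate the slope's uncertainty by resampling electrodes within each array, since pairs sharing an electrode are not independent. Report the result as signal correlation for this clip in these two animals.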